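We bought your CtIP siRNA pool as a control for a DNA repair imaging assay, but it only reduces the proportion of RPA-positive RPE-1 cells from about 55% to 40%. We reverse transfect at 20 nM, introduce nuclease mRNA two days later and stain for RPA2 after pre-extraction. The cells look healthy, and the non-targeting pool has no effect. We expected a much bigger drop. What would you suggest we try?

The likeliest cause is incomplete knockdown, since residual CtIP can support substantial resection. Please blot for CtIP on the day you add the mRNA, aiming for about 90% depletion.

If plenty remains, repeat the transfection after 24 hours and introduce the nuclease at 72 hours. A validated control siRNA will check delivery. If delivery is good but CtIP persists, try 40 nM or an independent siRNA.

If CtIP is well depleted, your scoring may include normal S-phase RPA, which survives pre-extraction. Run no-nuclease controls for both pools, add a 20-minute EdU pulse and compare RPA intensity in EdU-negative G2 cells. Percent positive can hide a large drop in signal per cell.

Should the difference remain small, fix earlier, before residual resection catches up. Try 2, 4 and 8 hours after mRNA delivery. If your nuclease is I-PpoI, favour 2 hours, since G1 cells can also gain nucleolar RPA from about 4 hours and add to your positive count.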